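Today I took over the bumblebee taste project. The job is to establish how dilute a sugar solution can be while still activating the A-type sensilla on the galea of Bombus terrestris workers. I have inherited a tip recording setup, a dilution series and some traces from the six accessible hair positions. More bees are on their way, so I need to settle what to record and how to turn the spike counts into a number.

I should base the threshold on hairs 1, 2 and 3 from the tip, in every bee, and leave the inherited traces from 4–6 out of it.

Giving up half the positions feels wasteful, but those three respond more strongly to water, and I cannot sort that activity from the main sugar neuron's. Counting it as sugar would pull my estimate down. Correcting for it could push the estimate up, because the background does not hold still. Lactose, xylose and mannose switch it off above roughly 10 mM. If my sugar does the same, then:

count(c) − count(water) = sugar-driven spikes − suppressed water spikes.

I could be short by almost the entire water response. An additive term for position would leave that error in place, since it applies one offset at all concentrations.

Support for the positional difference is slim, so I will begin with a pilot, putting water on all six hairs and running a lactose series to follow any residual background. I will lock in the positions before opening any sugar traces.

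At the rig, each hair gets demineralized water followed by the series, with contacts at least three minutes apart. My counting window runs from 0.1 to 1.1 seconds after the contact artifact. Waveforms are a poor guide to identity, so I will go by intervals. Lone spikes and bursts spaced at 5–10 ms belong to the main neuron. Any pair closer than 2.5 ms contains a spike from another cell, which I will remove.

Each hair keeps its own rows in the data. The model is `spikes ~ concentration + (1|bee) + (1|bee:hair)`, with concentration categorical and the error family chosen from residual checks. After adjusting for multiple tests, I will state the weakest solution that significantly exceeds water and the dilution just below it. I will label this a threshold for these hairs, since behavior could give another value.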